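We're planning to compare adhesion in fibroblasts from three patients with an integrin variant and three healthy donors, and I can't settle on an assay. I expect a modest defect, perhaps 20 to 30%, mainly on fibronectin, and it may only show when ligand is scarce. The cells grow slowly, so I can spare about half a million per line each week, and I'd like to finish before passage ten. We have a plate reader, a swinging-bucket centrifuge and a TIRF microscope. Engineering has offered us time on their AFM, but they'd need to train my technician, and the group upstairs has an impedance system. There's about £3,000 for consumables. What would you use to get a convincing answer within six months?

I'd use a centrifugation assay across a fibronectin titration. It applies a reproducible force, needs few cells and fits your budget.

Coat black 96-well plates with six concentrations from 0.1 to 10 µg/mL and block with heat-denatured BSA. Seed 5,000 calcein-labelled cells per well in quadruplicate, serum-free, for 20 to 30 minutes at 37°C. Read fluorescence, fill completely, seal without bubbles, spin inverted for five minutes, remove the medium and reread. With BSA, collagen I and integrin-blocking antibody controls, that takes about 250,000 cells per line.

Spend the first month banking early passages and piloting 50 to 500 g, aiming for half the control cells to remain at mid-range coating. Then run all six lines together, blinded and passage-matched, on four or five separate days. Compare the fibronectin concentration giving half-maximal adhesion. Your n is three donors per group, so show each individually, and add controls if you can.

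Measure surface integrin by flow cytometry if available, and use TIRF with paxillin staining on sparse fibronectin as an independent readout. With so few donors, rescue with wild-type integrin would be the most convincing addition, so start that construct early.

Impedance is a useful fallback if the defect lies in spreading speed. I'd skip AFM, as training and low throughput could consume your six months.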